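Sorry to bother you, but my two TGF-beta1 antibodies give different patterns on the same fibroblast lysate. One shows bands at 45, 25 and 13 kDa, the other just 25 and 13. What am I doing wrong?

You're probably doing nothing wrong, as both patterns fit TGF-beta1. It is made as a precursor of about 45 to 50 kDa, which is cleaved into the latency-associated peptide (LAP) and the mature growth factor. The mature protein runs at about 25 kDa as a disulfide-linked dimer and 13 kDa as a monomer.

The likeliest explanation is that your antibodies recognize different epitopes. Both see the mature protein, but only one also recognizes it within the precursor. The other may need an end or shape exposed by cleavage, or may simply be less sensitive. Compare the immunogens and example blots on the datasheets. The less likely possibility is that the 45 kDa band is an unrelated protein. If you reprobed a membrane, also consider leftover actin signal at 42 kDa.

If your gels are reducing, the 25 kDa band suggests that some dimer is surviving. Add fresh DTT to 100 mM and heat at 95 °C for five minutes, which should shift the signal toward 13 kDa.

For your next blot, run reduced and non-reduced lysate in duplicate on a 4 to 20% gel, with a few nanograms of recombinant mature TGF-beta1 as a control. Leave an empty lane between reduced and non-reduced samples, and transfer to 0.2 µm PVDF to retain the monomer. Cut the membrane and probe each half with one antibody. A genuine precursor should move up to roughly 90 to 110 kDa or higher without reduction. If you need firmer evidence, check that an anti-LAP antibody detects the same band or that TGFB1 siRNA weakens it.

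Use the first antibody to follow precursor processing and either one for the mature protein. Bear in mind that mature bands don't demonstrate active TGF-beta1, because SDS releases it from the latent complex. For that, test conditioned medium by ELISA or a reporter assay, with and without acid activation.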